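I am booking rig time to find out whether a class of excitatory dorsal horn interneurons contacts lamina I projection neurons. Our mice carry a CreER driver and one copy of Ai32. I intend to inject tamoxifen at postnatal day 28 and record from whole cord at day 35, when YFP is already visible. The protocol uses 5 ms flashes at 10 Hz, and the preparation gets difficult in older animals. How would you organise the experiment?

Move the injection to postnatal day 14 and keep your recording date. Photocurrent grows for weeks after recombination, probably because opsin is still accumulating. After one week, a visibly fluorescent cell may pass only about 10 pA and never spike, so real connections would appear absent. By three weeks, currents can be roughly ten times larger or more. That timing rests on a single driver in juvenile mice, so check it in yours.

1. Clamp labelled cells at −70 mV, apply 500 ms of light and plot peak current against days since injection. Choose a wait of at least three weeks and use it for every group.
2. With your mapping light, measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Some populations keep up at 10 Hz, while others falter at 2 Hz even with lifelong expression.
3. Begin mapping with ten 5 ms flashes at 0.1 Hz, provided the interneurons follow them.
4. Look for short, fixed latencies and seek confirmation in tetrodotoxin plus 4-aminopyridine.

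Interpret a silent projection neuron only once you know the interneurons fire.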